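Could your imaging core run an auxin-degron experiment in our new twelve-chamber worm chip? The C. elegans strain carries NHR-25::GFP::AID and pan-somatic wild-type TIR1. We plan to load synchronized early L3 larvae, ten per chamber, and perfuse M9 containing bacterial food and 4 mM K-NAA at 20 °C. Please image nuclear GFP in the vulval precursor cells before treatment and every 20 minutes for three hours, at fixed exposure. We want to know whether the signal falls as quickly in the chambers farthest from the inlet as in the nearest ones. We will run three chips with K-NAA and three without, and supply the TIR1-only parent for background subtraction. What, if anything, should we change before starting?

The comparison depends on whether anything between the inlet and the last chamber changes either the auxin dose or the measured fluorescence. If the chip is made of PDMS, its walls can absorb hydrophobic compounds. However, NAA is almost entirely ionized at the pH of M9, and continuous perfusion at 4 mM should overwhelm modest losses. The accompanying potassium is minor beside what M9 already contains.

The bacteria consume oxygen, could metabolize some auxin and can obstruct channels. Substantial depletion of a flowing millimolar supply seems unlikely over three hours, and 120 small larvae are a slight additional load. Obstruction could delay delivery, but that would be a real feature of chip performance, which this experiment is meant to reveal.

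The excitation light bleaches GFP and can stress larvae, but ten time points are a modest exposure, and NAA is comparatively stable under blue light. NHR-25 also changes with the molting cycle, so fading need not mean induced degradation. The untreated chips cover both effects at matching positions. They also share any auxin-independent degradation caused by wild-type TIR1, which would mainly reduce starting brightness. The TIR1-only parent accounts for autofluorescence, while expressing each chamber relative to its own baseline handles fixed optical differences.

I expect much of the signal to disappear within roughly the first hour. Twenty-minute sampling could miss a lag of a few minutes, but should expose a delay large enough to matter in a three-hour treatment. Moving between chambers also takes time, so imaging from inlet to outlet could make distant chambers look further along if every frame in a round were assigned the same time. Worms in one chamber share their supply, making the three treated chips the real replicates for the near-versus-far contrast.

I am fairly confident that the experiment can start as designed. My only precaution is to fit each decay against the actual image timestamps, measured from the switch to K-NAA, before comparing positions within each chip.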